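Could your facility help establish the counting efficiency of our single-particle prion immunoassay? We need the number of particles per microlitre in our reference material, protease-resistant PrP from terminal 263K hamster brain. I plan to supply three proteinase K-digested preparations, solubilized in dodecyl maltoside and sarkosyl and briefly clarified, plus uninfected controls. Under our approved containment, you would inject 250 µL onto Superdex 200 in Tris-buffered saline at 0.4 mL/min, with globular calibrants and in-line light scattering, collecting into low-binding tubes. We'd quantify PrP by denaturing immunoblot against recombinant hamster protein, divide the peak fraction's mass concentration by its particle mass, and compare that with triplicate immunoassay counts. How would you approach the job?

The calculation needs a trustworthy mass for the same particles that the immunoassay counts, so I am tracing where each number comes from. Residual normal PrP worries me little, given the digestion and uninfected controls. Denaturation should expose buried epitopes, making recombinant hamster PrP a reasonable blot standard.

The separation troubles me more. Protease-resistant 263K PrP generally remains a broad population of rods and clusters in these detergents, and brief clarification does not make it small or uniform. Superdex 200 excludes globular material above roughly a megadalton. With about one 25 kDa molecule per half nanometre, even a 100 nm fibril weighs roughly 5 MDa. Such particles belong in the void, provided size alone decides when they elute. Does it here? They need detergent to stay dispersed, and the running buffer has none. Once they move ahead of the injected micelles they may stick to the matrix, then come free as those micelles catch up. I could get a tidy PrP peak at an apparent mass of some tens of kilodaltons, however large its particles really are.

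Would light scattering expose that? Probably not, since the micelles would vastly outnumber the prions and could dominate the signal. Calibration and scattering would agree because both were describing detergent. Dividing by that mass could overstate particle number many times over and understate your counting efficiency equally. Results on prion size are mixed between laboratories, so I would test these preparations directly.

I would make two changes. First, I would sediment both the load and the peak fraction through detergent-containing velocity gradients beside monomer and size standards, under the same containment. True small oligomers will stay near the top. Second, I would inject detergent alone at the sample's concentration to see whether it reproduces the scattering peak. I would base the count on sedimentation, quoting only a bound if the particles outrun the largest standard.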